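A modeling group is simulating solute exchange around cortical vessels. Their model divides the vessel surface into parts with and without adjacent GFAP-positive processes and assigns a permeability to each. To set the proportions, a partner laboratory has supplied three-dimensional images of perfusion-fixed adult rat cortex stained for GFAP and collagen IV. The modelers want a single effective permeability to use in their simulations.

For parallel exchange through covered and uncovered surface,

P = C × Pc + (1 − C) × Pu,

where C is GFAP coverage and Pc and Pu are the respective permeabilities.

The images supply coverage only where collagen IV is visible. In this preparation, segments richest in GFAP frequently stain poorly for collagen IV, regardless of injury and despite pepsin. Let f be the surface fraction missed, Cm its coverage, and Cv the visible coverage. Adding the two portions gives

C = (1 − f) × Cv + f × Cm.

Substituting Cv for C therefore shifts P by

f × (Cm − Cv) × (Pu − Pc).

If covered surface is less permeable, the model comes out too leaky. The size of f has not been established, and these two channels cannot supply it independently.

The laboratory must therefore label vessels another way and confirm both continuity through GFAP-rich segments and GFAP staining comparable to conventional fixation. Neither is guaranteed, since in mice tomato lectin can mark vessels incompletely and fluorescent gelatin can reduce GFAP-positive area. Calculate C as the fraction of that new surface within a fixed contact distance of GFAP, then compute P.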